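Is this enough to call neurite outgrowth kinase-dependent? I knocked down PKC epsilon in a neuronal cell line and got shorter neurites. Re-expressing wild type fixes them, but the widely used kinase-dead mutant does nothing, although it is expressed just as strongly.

An active-site substitution can spoil conformation or partner binding while leaving expression normal, so your question remains open. Inactivate the enzyme from another domain too. Change one residue that contacts diacylglycerol in the C1 region, and also try the whole regulatory region without the kinase domain. Match expression, verify inactivity and score neurites. One inactive variant that rescues outweighs your failing mutant and argues that catalysis is dispensable, provided you check carefully for residual activity. If every route fails, kinase dependence becomes likelier, though still unproven.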